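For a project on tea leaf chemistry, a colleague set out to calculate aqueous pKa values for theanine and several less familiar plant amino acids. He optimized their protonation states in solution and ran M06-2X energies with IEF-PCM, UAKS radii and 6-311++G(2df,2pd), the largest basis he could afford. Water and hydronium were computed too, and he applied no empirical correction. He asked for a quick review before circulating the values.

Rerun the single points using D-PCM with explicit escaped-charge compensation and a smaller basis. The Gaussian 09 route is `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, and the extra PCM input is `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`.

Part of the electron density of a zwitterion or anion extends past its cavity. Compensating explicitly seems to lessen the overestimate that IEF-PCM gives with these radii, which can be around two units. Expect typical errors to shrink by half a unit to a unit, but only if compensation is active. Look for it in each log, together with cavitation, dispersion and repulsion. The large basis tends to push values higher still, probably because the radii were fitted with small bases.

Reuse the geometries and thermal corrections, and redo water and hydronium with the new settings. Take ΔG for proton transfer to water in kcal/mol, at 298 K and 1 M throughout, and calculate pKa = ΔG/1.364 − 1.74. These settings have had little independent testing, so check glutamine and glutamate against known values before circulating anything.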